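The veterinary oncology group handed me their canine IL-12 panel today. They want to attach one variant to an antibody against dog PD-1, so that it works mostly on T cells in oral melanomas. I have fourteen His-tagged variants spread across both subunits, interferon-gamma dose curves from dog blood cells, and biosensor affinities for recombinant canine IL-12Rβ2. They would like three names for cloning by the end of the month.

A quick shortlist of the weakest IL-12Rβ2 binders could hand them three variants that the antibody cannot revive. IL-12 probably lands on a cell through p40 and IL-12Rβ1, and only then recruits IL-12Rβ2 through p35. If landing still works, an antibody has little to repair. I need variants that fail to stick to whole cells, and nobody has measured that.

So I will first titrate the unfused variants and wild type on cells bearing both canine receptor chains, detecting the His tag by flow cytometry. I will try 10 pM to 1 µM, adjust until wild type saturates, subtract staining on receptor-negative cells, and repeat on activated dog T cells.

My three picks must show greatly reduced staining while still signaling at high doses. The p40 interface is the first place to look. Weak agonists that stain normally go to the bottom.

Each pick then gets an anti-PD-1 fusion and a matched irrelevant fusion, tested on reporters with and without dog PD-1. Dilutions must cover both wild-type and untargeted variant potency. Rescue is the irrelevant fusion's EC50 divided by the targeted fusion's EC50, and I cannot infer it from fold attenuation. It should vanish without PD-1 and shrink as I add free blocking antibody.

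To see whether the fusion stimulates the cell it sits on, I will mix dyed PD-1-positive and undyed PD-1-knockout activated T cells equally. After 30 minutes of treatment, only the dyed cells should show more phospho-STAT4 than with the control fusion.

Finally, I will count PD-1 and IL-12 receptors with calibration beads and saturating antibodies, checking that the reporters' ratio resembles that of T cells from dog tumors.

The support for this reasoning is narrow and comes from mouse and human proteins, so my shortlist stays provisional until the canine fusions have been tested.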